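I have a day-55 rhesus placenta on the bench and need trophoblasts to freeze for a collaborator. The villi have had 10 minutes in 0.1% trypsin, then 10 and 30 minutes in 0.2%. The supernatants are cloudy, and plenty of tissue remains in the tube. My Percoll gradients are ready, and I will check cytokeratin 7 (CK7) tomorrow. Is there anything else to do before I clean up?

Freezing now could bank your poorest cells while CK7 makes them look pure, since perhaps half may also express vimentin. Keep that tissue. Give it five further agitated 30-minute digests in 0.2% trypsin at 37 °C, quenching each harvest with 10% serum, and make your stock from those. Expect considerably more trophoblasts and little stroma after Percoll and plating. Support for the exact cutoff is limited, so plate early and late samples separately and stain both markers tomorrow. At least nine cells in ten should show CK7 without vimentin.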